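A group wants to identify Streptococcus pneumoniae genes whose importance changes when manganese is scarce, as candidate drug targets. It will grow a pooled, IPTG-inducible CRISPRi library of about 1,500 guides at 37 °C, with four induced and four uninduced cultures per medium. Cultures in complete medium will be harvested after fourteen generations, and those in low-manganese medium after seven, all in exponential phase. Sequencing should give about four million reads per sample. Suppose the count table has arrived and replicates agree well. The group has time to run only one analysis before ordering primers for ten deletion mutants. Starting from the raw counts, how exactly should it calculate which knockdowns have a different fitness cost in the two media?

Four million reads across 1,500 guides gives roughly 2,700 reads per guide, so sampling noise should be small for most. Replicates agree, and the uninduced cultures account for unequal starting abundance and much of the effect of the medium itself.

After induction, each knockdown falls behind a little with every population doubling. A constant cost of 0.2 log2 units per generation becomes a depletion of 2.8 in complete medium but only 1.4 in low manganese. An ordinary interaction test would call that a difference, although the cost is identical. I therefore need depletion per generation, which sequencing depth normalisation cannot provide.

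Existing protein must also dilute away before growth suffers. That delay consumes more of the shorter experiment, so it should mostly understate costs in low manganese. That already undermines a constant rate, and the bias need not run only one way. Strong knockdowns may plateau through escape, while shifts in pool composition change what every strain is measured against. Simple division therefore risks an error that depends on how depleted a guide is. I cannot predict its shape, but plotting one screen's fold changes against the other's would show it. Provided most guides behave alike in both media, that shared trend can be removed.

I would convert counts to counts per million and average each medium's uninduced cultures to obtain a baseline per guide. For every induced sample, estimate strain doublings as the culture's generations plus log2 of induced abundance over baseline, adding 0.5 to the induced value. Align all eight columns by cyclic LOESS, convert back to counts, restore the original read totals and round.

Then test the medium-by-induction interaction in DESeq2, with uninduced counts unchanged, and take the ten strongest significant extra costs in low manganese. Replot the corrected fold changes first, because a slope near one means no further generation scaling is needed. Check operons before designing primers. I am moderately confident in the resulting hits, which are relative to the library's overall behaviour.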